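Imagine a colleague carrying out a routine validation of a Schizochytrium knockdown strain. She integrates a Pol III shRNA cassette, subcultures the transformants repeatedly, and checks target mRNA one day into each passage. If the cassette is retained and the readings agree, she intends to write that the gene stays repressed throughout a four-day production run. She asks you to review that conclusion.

Stability across passages and steadiness within one culture are separate properties. Her checks would all sample day-old cells, so their agreement would say nothing about day four. In Schizochytrium, knockdown can diminish as a culture ages even though the cassette remains in place. How much is lost is not established, and her target may hold up well.

She should follow three independent transformants through a production run, taking RNA at 24, 60 and 96 h. Each RT-qPCR needs a control of matching age without the hairpin and a reference gene unaffected by growth phase. A flat time course would justify using the day-one value for this construct and process. Otherwise, she should quote the late value.

Only a decline that threatens her purpose would justify adding the RNA-dependent RNA polymerase of Schizosaccharomyces pombe. It can steady reporter silencing in Schizochytrium, but she would need to compare her construct with and without it, watching growth and titer. Ask her to withhold the claim until the 96 h samples support it.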